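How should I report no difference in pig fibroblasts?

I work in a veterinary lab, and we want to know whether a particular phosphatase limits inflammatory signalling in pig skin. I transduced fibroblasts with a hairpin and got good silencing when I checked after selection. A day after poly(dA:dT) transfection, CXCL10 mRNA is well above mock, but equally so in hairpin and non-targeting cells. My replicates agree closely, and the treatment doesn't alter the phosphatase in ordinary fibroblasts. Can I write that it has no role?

Each CXCL10 value comes from cells that spent a day responding to DNA, with whatever phosphatase they contained during that day. Your silencing figure comes from resting cells. Stimulation can bring a hairpin's target partly or fully back in that interval, leaving two similar cultures to compare. This can happen while expression in control cells stays flat, so your ordinary fibroblasts offer no reassurance. Neither do tight replicates.

**Run the phosphatase primers on the very RNA that gave you the CXCL10 result.** Include both lines, with and without DNA.

For each sample, subtract the reference Cq from the phosphatase Cq to get ΔCq. Then work out the fraction left, R = 2^−(ΔCq_hairpin − ΔCq_non-targeting), once for mock and once for DNA. A two-cycle gap means a quarter remains, and no gap means no knockdown.

Next, fit ΔCq against line, treatment and their interaction, for both the phosphatase and CXCL10. The interaction asks whether treatment changed the gap between lines. Graph everything against mock non-targeting cells to see which one shifted.

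If R climbs towards 1, report the experiment as inconclusive and repeat it without RNAi, using CRISPR knockout or a selective inhibitor added acutely. Try overexpression too, which should lower CXCL10 if your idea is right. A dose and time series for RNA and protein may also reveal a window where silencing holds and CXCL10 is induced below its ceiling.

If the protein stays depleted all day, recovery isn't your explanation. The response may be saturated, another route or enzyme may compensate, or the phosphatase may really do nothing here.

Before naming STING in the write-up, use cGAMP or a STING knockout, as poly(dA:dT) can signal through RIG-I as well.

I can't say this will happen in pig cells. Support for it is limited to a little mRNA evidence, and the mechanism is unsettled. One plate will show whether your transcript came back.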